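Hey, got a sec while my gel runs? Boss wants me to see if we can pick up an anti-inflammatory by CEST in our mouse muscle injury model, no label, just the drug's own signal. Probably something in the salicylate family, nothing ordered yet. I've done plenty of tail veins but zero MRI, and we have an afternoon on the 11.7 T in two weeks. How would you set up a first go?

I'd order sodium salicylate and aspirin DL-lysine, the injectable form. Salicylate dissolves easily and gives a CEST peak about 9.6 ppm from water, clear of most tissue signals. Aspirin is silent itself, but esterases convert it to salicylate within minutes, and it can give stronger kidney contrast, possibly through better delivery. That may not hold in muscle, so try both. Muscle uptake may be borderline for detection, so book an experienced operator and confirm they have a CEST sequence.

1. Scan salicylate tubes first, ideally beforehand: 0, 1, 2, 5, 10 and 20 mM in PBS at pH 7.2 and 37 °C.
2. Start with 3 seconds of saturation at 6 to 7 µT, a single-slice RARE readout and offsets spanning ±12 ppm. Ask for a WASSR map to correct field variation.
3. Plan on two mice near peak swelling, kept warm under isoflurane, with both legs in the slice for an internal control. Place a tail catheter with a long line so nothing moves during dosing.
4. Collect ten minutes of baseline, sampling just a few offsets around ±9.6 ppm.
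5. Give the first mouse freshly dissolved aspirin DL-lysine (98 mg/mL) and the second sodium salicylate (50 mg/mL), both about 300 mM. Inject 100 µL per 25 g over two minutes, then scan for 60 minutes, as contrast builds slowly. Check protocol approval and tolerability beforehand, since these are substantial doses.

Subtract the baseline and expect a percent or two at best. If the first mouse shows nothing, image the second one's kidneys as a positive control. Freeze muscle from both legs for a salicylate assay, which separates poor delivery from poor sensitivity.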